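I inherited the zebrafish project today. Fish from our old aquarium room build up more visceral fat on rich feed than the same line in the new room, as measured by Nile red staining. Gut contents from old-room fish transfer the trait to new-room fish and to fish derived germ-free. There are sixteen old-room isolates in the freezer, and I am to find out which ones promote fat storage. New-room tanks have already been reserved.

What catches my eye is that every successful transfer used complete gut contents. Any driver traveled with its usual neighbors, so I have no evidence that either recipient can respond to one strain. If it needs a partner absent from new-room and germ-free fish, I could get sixteen negatives with the answer sitting in the freezer.

My recipients should be old-room fish that have lost the trait through antibiotic treatment, because partners have a chance of persisting in them.

First I will pilot drugs, looking for one that removes the extra fat gain and knocks down my candidates while leaving some residents. I need sequencing here, since killing the partners could conceal a driver. The mouse starting regimen, vancomycin at 0.25 g/L in drinking water for two weeks, cannot simply be copied into a tank.

Fat builds slowly, so I must then show that the trait stays suppressed off the drug for the entire feeding period.

After washout, I will give each group one isolate daily for eight days, borrowing the mouse schedule, and then start the rich feed. I will work out an immersion dose and use replicate tanks with separate water.

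All controls come from the old room. Untreated fish given vehicle set the full trait, and treated fish given vehicle set the baseline. Further treated groups get an unrelated commensal, for specificity, or all sixteen strains, to show whether the collection can restore anything. That pool matters because I am extrapolating from sparse mouse evidence.

For each strain I will compute (isolate − baseline) / (untreated − baseline), then sequence gut samples for engraftment and a return toward the old-room community.

Hits go into new-room and germ-free fish afterward. If they fail there, I will keep them and suspect dependence on context. If no drug gives lasting suppression, I will use the reserved tanks for pools and leave-one-out mixtures, and log single-strain negatives as inconclusive.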